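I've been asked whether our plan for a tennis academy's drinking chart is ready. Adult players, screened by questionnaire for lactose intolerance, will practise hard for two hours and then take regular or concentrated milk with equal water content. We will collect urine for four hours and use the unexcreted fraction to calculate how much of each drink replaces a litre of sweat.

One readout is being translated straight into one process. If a second process moves it the same way, the first gets too much credit, and a control won't help when the treatment drives both. I remember this from DNA-binding gels, where a compound seems to release DNA from a protein but can really be preventing the two from precipitating.

For us, urine can fall because the body keeps water or because the bowel never absorbs it. We would overrate the concentrate, and the chart would promise more replacement than players get.

So it isn't ready. The questionnaire doesn't protect us, since concentrated milk can be malabsorbed after hard exercise by people with no known intolerance, and the increased stool can cancel or reverse its lead. I'll add stool weighing for both drinks and deduct the water, calculating at both 75% and 90%. I'll also ask about diarrhoea after players leave, and inspect individual balances before anyone turns a mean into advice.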